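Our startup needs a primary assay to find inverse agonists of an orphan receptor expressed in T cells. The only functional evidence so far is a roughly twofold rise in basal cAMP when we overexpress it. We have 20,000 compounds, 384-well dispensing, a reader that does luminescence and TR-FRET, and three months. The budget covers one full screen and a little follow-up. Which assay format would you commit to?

I would commit to TR-FRET cAMP accumulation in a stable, inducible HEK293 line. Accumulation can widen your small window, and uninduced cells provide both the full-inhibition control and a counterscreen.

Spend six weeks making a pool and optimizing induction and cell number, starting around 2,000 cells per well with 0.5 mM IBMX for 30 to 60 minutes. Add compounds before IBMX, and convert ratios to cAMP. Require Z′ near 0.5 in a 1,000-compound pilot, then screen at 10 µM from one frozen cell batch.

Reserve the last month for concentration-response curves, counterscreening against an unrelated Gs-coupled receptor, and viability checks, since toxicity mimics inverse agonism.

If the window stays narrow, try low-dose forskolin, then pilot GloSensor, which is sensitive near basal cAMP but needs a luciferase inhibitor counterscreen. Should forskolin shrink or reverse the window, the receptor may also activate Gi, which opposes Gs. In that case, omit forskolin and test whether overnight pertussis toxin widens it.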